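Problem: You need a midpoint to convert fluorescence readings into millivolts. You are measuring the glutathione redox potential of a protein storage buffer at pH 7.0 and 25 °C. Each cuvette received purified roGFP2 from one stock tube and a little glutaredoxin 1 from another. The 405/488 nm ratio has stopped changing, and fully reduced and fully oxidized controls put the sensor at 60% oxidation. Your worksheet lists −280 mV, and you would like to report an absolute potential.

Keep the customary −280 mV and convert the reading as usual. With the degree of oxidation written as OxD, the potential at 25 °C is E = E°′ + 12.85 ln[OxD/(1 − OxD)]. Here that is −280 + 12.85 ln(0.60/0.40), or about −275 mV. No pH correction is needed at pH 7.0, and 60% lies well inside the reliable range of roughly 10–90% oxidation.

The worksheet value becomes doubtful when glutaredoxin is fused to the sensor's N-terminus. Attaching a domain changes the protein itself and can make its midpoint about 10 mV more negative. For GRX1-roGFP2, you would titrate that construct or use about −290 mV, since the free sensor's value could make your answer too oxidizing.

Your two proteins came from separate tubes and are separate molecules. The glutaredoxin speeds the exchange with glutathione without moving its equilibrium, and the sensor is ordinary free roGFP2. The customary midpoint therefore applies. Report the potential together with the midpoint, pH and temperature you used.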